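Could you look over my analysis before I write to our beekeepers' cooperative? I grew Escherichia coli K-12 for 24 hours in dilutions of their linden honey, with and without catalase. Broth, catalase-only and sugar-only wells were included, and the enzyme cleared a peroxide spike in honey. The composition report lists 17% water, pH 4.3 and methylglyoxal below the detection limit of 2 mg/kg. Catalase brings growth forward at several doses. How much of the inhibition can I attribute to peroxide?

A hasty subtraction would overstate peroxide activity if this honey were rich in methylglyoxal (MGO), as manuka is. Catalase can weaken inhibition by MGO itself, so such samples need matched MGO controls with and without the enzyme. Your report shows no detectable MGO, however. There is effectively none to match, and ordinary subtraction is appropriate.

Use the curves you already have. For each well, interpolate the time at which blank-corrected OD reaches 10% of the untreated maximum. Subtract the corresponding time in broth, using broth with catalase for the enzyme-treated wells. Calling this delay D, report the peroxide share at each dose as [D(honey) − D(honey + catalase)]/D(honey), with its replicate error.

List wells that never cross as over 24 hours and leave them out of that calculation. If growth proves mostly all-or-nothing, as it can in honeys like yours, compare minimum inhibitory concentrations instead. Describe anything that survives catalase as non-peroxide activity, and consult your sugar-only wells to see how much of it sugar explains.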